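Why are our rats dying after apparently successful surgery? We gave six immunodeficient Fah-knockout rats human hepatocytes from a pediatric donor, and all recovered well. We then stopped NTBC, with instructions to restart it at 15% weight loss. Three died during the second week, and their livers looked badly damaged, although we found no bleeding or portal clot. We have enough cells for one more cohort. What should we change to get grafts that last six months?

The likeliest cause is late rescue. Weight is a workable guide in mice, but a rat's ALT and AST can soar without a matching fall on the scales. Tightening the trigger to 10% still relies on that poor signal, and simply leaving rats on a low dose only delays death.

Set the bottle changes in advance. From maintenance at 5 mg/L, switch to **0.2 mg/L for seven days, return to 5 mg/L for four, and keep repeating**. Start one week before infusing 2.5 million cells portally. A week before cycling starts, give 30 mg/kg intraperitoneal retrorsine to restrain host regeneration.

Continue weighing, and intervene sooner if an animal declines. Never let a lively rat run over, since with nine-day stretches you should expect to lose about half.

This recipe rests on little evidence, and the contribution of timing alone is unknown. Before thawing your last vials, run a few ungrafted rats through several cycles, checking survival, enzymes, fibrosis and Ki67. In recipients, follow human albumin and confirm repopulation across whole sections of three lobes.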